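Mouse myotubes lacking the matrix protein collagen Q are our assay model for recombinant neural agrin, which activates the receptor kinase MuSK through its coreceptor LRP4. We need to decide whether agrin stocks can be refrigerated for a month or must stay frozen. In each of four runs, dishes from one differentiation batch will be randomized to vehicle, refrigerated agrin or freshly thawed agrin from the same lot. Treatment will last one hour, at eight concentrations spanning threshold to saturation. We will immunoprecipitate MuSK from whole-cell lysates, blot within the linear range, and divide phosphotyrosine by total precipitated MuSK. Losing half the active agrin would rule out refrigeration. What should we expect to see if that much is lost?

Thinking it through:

If half the agrin becomes inactive, each nominal concentration delivers half the effective dose. The refrigerated stock then needs twice the concentration to produce any given response, provided that the cells and readout treat both stocks alike.

Collagen Q anchors acetylcholinesterase, but it also binds MuSK, and its absence can reduce MuSK at the cell surface. Whole-cell lysates include internal MuSK that agrin cannot reach, so phosphotyrosine divided by total MuSK may be lower than in normal myotubes. That would complicate a comparison between genotypes. Here, both stocks meet cells from the same batch, so any change in accessible receptor or sensitivity affects both curves equally. The concentrations also span threshold to saturation, covering the range in which a shift would show.

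Agrin can promote MuSK internalization as well as activation, and phosphorylated proteins can accompany MuSK through precipitation. Over one hour, however, whole-cell extraction should still recover most internalized receptor. Moreover, equal doses of active agrin should cause equal trafficking and recruitment, whichever stock they came from, so the horizontal separation between curves is preserved.

Inactive agrin remaining in the refrigerated stock could in principle occupy LRP4 without signaling and lower the plateau. That would require damage that spares binding while abolishing activation. Ordinary losses through adsorption, aggregation or unfolding generally remove both, and nothing here suggests otherwise. Saturation itself will conceal a loss at the highest doses, but the lower doses cover that. For a simple binding curve, a dose giving 50 percent of the maximum response above vehicle would give about 33 percent after half the activity was lost.

Expect a parallel rightward shift of about twofold, or 0.3 log units, in the refrigerated agrin curve, with the same baseline and essentially the same maximum. Phosphorylation should be lower at low and intermediate concentrations and converge at saturation, doubling the apparent EC50 within each run. This forecast can be held with good confidence, and such a shift would rule out refrigeration. Go ahead as planned.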